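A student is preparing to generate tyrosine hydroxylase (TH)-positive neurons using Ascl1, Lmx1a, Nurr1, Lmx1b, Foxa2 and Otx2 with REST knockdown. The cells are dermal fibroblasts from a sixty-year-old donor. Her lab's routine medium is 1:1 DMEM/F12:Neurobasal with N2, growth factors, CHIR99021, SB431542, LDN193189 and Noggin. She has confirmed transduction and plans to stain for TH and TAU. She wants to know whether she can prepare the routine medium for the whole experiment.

The final TH count equals the number of neurons formed multiplied by the fraction of them expressing TH. Removing an additive is worthwhile only if that product rises, and this depends on the starting cell.

When human glial progenitors are converted, they form neurons readily without the small molecules, while CHIR99021 depresses TH. Removal leaves the first term about the same and lifts the second. That is why those cells belong in B27/Neurobasal without the cocktail.

These cells, however, are adult fibroblasts. Without the cocktail, far fewer become neurons, so the first term collapses. Taking out CHIR99021 alone also lowers their TH efficiency. The reason for simplifying the medium is absent, and her N2-based mixture, which already lacks valproate, suits this cell type.

She should prepare it as usual, keeping CHIR99021 and all three SMAD inhibitors. She can then count TH-positive cells per well and as a share of TAU-positive neurons. Any claim of dopamine secretion will need its own assay, because converted fibroblasts can express TH without detectable release.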